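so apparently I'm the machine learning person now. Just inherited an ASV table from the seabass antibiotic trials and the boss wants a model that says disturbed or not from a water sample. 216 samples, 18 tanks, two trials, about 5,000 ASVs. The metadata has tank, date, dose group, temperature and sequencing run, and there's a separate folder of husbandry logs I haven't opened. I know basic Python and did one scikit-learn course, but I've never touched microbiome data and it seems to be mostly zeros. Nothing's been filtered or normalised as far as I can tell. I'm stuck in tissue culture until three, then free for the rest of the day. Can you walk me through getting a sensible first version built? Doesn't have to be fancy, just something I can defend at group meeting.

Use regularised logistic regression, which is doable after three. The zeros are normal.

1. Label samples taken late in dosing as exposed or control, your proxy for disturbed. Set aside baseline, early low-dose and recovery samples, since water can be slow to shift and may resemble controls within a week of washout.
2. Cross-tabulate labels against run, trial and temperature, and skim the logs for other confounders.
3. Drop blanks, chloroplast and mitochondrial ASVs, and samples under roughly 5,000 reads.
4. Within training folds, keep ASVs present in at least 10% of samples. Add 0.5, take logs and subtract each sample's mean (the CLR transform).
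5. Fit StandardScaler and LogisticRegression(C=0.1, class_weight="balanced") on ASVs only.
6. Validate with LeaveOneGroupOut by tank, since random splits reward recognising tanks.

Then train on one trial and test on the other. Present that balanced accuracy, against 50% chance, with a plot of scores per tank. Include the set-aside dates in the plot to see when treated tanks differ from same-day controls.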